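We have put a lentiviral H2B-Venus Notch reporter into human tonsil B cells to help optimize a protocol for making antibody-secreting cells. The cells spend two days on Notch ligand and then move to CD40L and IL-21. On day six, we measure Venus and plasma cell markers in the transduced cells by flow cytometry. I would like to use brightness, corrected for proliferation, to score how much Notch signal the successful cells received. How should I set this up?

Validate that score first. In mouse B cells, those further toward plasma cell fate are more often Venus-low even at equal division number. About half of mouse marginal zone cells also start dim despite high Hes1, and these appear more primed to differentiate. Your best secretors could therefore look falsely unsignaled. This evidence is correlative and comes from one reporter line, so test your human system directly.

1. Inspect Venus after ligand exposure. If there are two peaks, gate at the valley and record the dim percentage and bright median.
2. Add a far-red division dye. At harvest, compare Venus-low fractions across CD138 levels within one division peak.
3. Measure HES1 or DTX1 in bright and dim cells, remembering that other pathways also regulate them.
4. Culture bright and dim founders separately. Compare background-subtracted Venus with F0/2^n, the starting signal halved over n divisions, wherever that prediction exceeds background. A shortfall suggests extra loss.

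If dimness rises with CD138 within a generation, correcting for proliferation will not give you a trustworthy exposure score.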